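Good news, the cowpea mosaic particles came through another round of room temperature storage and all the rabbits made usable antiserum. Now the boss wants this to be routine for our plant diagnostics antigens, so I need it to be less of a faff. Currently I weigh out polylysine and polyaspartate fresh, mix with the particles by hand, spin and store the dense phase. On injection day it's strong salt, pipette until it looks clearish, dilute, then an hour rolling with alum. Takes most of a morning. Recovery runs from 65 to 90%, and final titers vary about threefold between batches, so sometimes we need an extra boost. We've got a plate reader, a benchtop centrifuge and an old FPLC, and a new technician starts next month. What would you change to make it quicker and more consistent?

I would switch to frozen polymer stocks, single dose aliquots and a fixed release step, then dose by measured recovery. "Clearish" is my main suspect for the variable recovery, since leftover droplets may still hold particles.

- Make polymer stocks once, at about 10 mg/mL, adjust the pH and freeze in aliquots. The powders absorb water, so fresh weighing shifts your charge ratio. Buy enough of one lot to last.
- Fix the concentrations, addition order, mixing time and spin. Dispense one injection's worth per tube before spinning, because dense phase pipettes badly, and make the whole course together.
- Test 0.5 to 1.5 M NaCl once, reading turbidity at 600 nm. Adopt a concentration comfortably above the lowest that reaches the blank within ten minutes. Read again after dilution, when droplets can return.
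- Measure particles at 260 nm in a UV plate against a polymer blank, using your virus stock as the standard. Give the same mass each time, typically 50 to 100 µg per rabbit.
- Compare 10, 30 and 60 minutes with alum by checking the supernatant for unbound antigen. Binding is often done within 15 minutes. Avoid phosphate and resuspend just before injecting.

That should bring injection day down to about an hour. I would save the FPLC for checking new antigen batches, or for removing polymers in high salt if dilution keeps causing cloudiness.

Threefold variation is quite ordinary between rabbits, so some will remain. Schedule a test bleed 10 to 14 days after the last planned boost, with a set threshold for giving another. If extra boosts stay common despite good recovery, leftover polypeptides may be lowering titers, possibly by masking epitopes or competing for alum. That is untested for your system, so compare titers from released, FPLC cleaned and never encapsulated particles at matched dose and salt before making cleanup routine.

If room temperature storage isn't essential, plain refrigerated or frozen aliquots are simpler still, particularly for something as sturdy as cowpea mosaic virus. Each new antigen will need its own small capture and release trial, since charge and salt tolerance differ.

Have the technician run three practice batches from a one page protocol, aiming for recoveries within ten percentage points of each other.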